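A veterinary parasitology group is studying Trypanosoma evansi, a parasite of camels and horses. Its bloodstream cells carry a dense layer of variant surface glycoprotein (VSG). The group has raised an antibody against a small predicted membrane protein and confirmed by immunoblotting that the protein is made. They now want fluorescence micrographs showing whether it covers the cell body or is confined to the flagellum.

The customary approach is to fix warm and add detergent if staining fails, but fixation can create an obstacle that detergent cannot remove. Consider what produces the image.

Fluorescence requires both an epitope and a path to it. For a short surface protein, that path runs between VSG molecules. Formaldehyde links neighbouring proteins, so warm, mobile VSG could be tied together above the target, whereas a chilled coat could be locked with gaps remaining. Triton dissolves lipids and would leave those links intact. A VSG control needs no such path and would glow regardless.

It follows that cooling must precede cross-linking. Dilute the cells in five volumes of ice-cold PBS (pH 7.5, 10 mM glucose, 40 mM sucrose). Pellet and wash at 4°C, resuspend cold, and mix 1:1 with chilled 6% paraformaldehyde. Allow 10 minutes at 0°C before washing and staining.

This mechanism is inferred from limited evidence in T. brucei. Test it in T. evansi by fixing at 0°C and 37°C, each with and without 0.1% Triton, at matched exposures.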